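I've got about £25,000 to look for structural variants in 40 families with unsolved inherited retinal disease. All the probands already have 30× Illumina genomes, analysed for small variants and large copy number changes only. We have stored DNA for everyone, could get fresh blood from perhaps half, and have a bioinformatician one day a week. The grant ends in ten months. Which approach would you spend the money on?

I'd reanalyse the existing genomes first, then buy long reads for selected families. Your earlier analysis probably missed small exon deletions, inversions and mobile element insertions that are detectable in those data.

1. In months one to three, allow £6,000 for computing and extra analyst time, your tightest resource. Run Manta, a depth caller and MELT, filter against gnomAD-SV, and prioritise retinal genes and their surroundings, including the RP17 locus.
2. In months four to seven, spend about £13,000 on 10 to 12 unsolved probands at 20 to 30× HiFi or nanopore coverage, subject to quotes that include variant calling. Favour those with one pathogenic allele in a fitting recessive gene, or an unresolved rearrangement.
3. Keep £6,000 for breakpoint PCR, dosage confirmation, segregation and repeats, finishing by month nine.

Book the provider and check stored DNA lengths now, arranging fresh blood where most fragments fall below about 30 kb. Also revisit deep intronic splice variants and RPGR ORF15, which may solve families cheaply.

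If most probands have a strong candidate gene, nanopore adaptive sampling could cover more families for the money. Whole long-read genomes for all 40 would probably consume the budget before any confirmation.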